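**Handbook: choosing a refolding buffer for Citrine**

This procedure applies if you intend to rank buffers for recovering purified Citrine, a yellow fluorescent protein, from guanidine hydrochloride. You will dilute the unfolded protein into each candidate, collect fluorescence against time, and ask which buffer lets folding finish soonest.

Run a dithionite-treated reference before ranking buffers by their slowest phase. Purified superfolder-derived GFP and its colour variants, refolded from hot urea with thiols, gain about 10–20% of their recovered fluorescence at the rate of chromophore maturation. Citrine in guanidine remains an open case, but a similar tail could have you ranking chromophore chemistry.

1. Heat 5 µM Citrine with 5 mM dithionite for 10 minutes at 95 °C in 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol, pH 8.0. This reduces the chromophore, so recovery times maturation's limiting oxidation.
2. Dilute reference and ordinary samples 100-fold into each aerated buffer at 25 °C, since oxidation needs oxygen.
3. Record for at least two hours to capture the tail. Include blanks and native protein to correct background and bleaching.
4. Fit one exponential to the reference and two or three, as needed, to each sample. Leave rates free so that agreement is not forced.
5. If the slowest rate differs from the reference, exclude aggregation and drift, then rank normally. Leave overlapping phases unassigned, because rates cannot distinguish them. Log a distinct matching phase as probable maturation, and rank on the faster ones.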